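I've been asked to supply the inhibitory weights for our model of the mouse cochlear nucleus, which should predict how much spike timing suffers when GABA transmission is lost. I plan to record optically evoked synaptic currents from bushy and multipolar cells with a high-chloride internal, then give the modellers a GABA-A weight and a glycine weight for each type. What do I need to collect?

Every amplitude I record is conductance multiplied by driving force. Here GABA-A responses can reverse 10–15 mV below glycine responses, and up to about 30 mV below calculated ECl, so one holding voltage could erase GABA from our model. Not every lab sees this, so I'll first locate both reversals in about five cells per type. If they separate beyond drift and error, current-voltage slopes are the sensible choice, though not yet shown to be more accurate here. In that case I'll hand over each component's slope at −60 mV.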